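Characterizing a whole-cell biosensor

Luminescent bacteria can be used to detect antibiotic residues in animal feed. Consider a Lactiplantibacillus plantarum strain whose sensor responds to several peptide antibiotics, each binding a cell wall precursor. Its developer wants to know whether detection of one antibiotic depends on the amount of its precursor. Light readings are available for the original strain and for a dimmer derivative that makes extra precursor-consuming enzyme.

Judge precursor dependence by the dose needed for a half-maximal response, the EC50, and compare drugs with different targets. Brightness alone is unreliable because an overproduced enzyme can cut output by half for unrelated reasons while leaving growth and viability intact.

Where possible, delete the main consuming enzyme, since accumulation may be more revealing than depletion. Record luminescence per OD at an early steady state over a full subinhibitory series, including a drug-free sample. Examine the unscaled plateaus, then convert each strain's response to a percentage of its own range. Fit y = 100/(1 + (EC50/dose)^h), where h describes steepness, and test common against individual EC50s with an extra sum-of-squares F test. Do the same for an inducer that binds another precursor and for a related sensor.

Dependence is supported when the test curve moves sideways, keeps its shape and leaves the controls unchanged. Lower plateaus throughout, with coinciding scaled curves, point to a general disturbance.

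This reasoning rests on Bacillus subtilis, and reports from other laboratories are mixed. Check it in a new host by restoring the deleted gene and confirming that the EC50 returns.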